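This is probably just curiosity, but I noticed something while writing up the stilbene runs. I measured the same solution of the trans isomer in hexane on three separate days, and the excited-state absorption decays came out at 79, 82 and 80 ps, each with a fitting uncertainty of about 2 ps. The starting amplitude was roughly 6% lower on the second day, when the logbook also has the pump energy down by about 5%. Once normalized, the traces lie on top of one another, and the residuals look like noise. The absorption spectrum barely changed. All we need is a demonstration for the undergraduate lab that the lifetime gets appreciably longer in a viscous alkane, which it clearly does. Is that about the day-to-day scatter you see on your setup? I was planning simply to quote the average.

Yes, that's normal scatter for this kind of measurement, and quoting the average is fine. Your three values have a standard deviation of 1.5 ps, in line with the fitting uncertainty, and 80 ps is about right for trans-stilbene in hexane at room temperature. The 6% drop in amplitude matches the lower pump energy and shouldn't affect the lifetime.

I'd write "80 ± 2 ps (mean and standard deviation of measurements on three days)". Give the room temperature too if you have it, since isomerization speeds up with warming and students may get slightly different numbers. You have all you need for the demonstration.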